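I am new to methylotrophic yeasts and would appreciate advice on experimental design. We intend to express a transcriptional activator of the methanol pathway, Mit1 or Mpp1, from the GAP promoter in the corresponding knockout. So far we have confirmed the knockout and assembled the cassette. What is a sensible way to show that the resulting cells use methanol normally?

Plan a copy-number series from the outset. The usual single-copy complementation undersupplies these activators, because their own promoters surge on methanol while GAP output may decline. Target genes are then underexpressed, and growth is slow in Komagataella phaffii or absent in Candida boidinii, however healthy the cells look on glucose.

Verify integrants carrying one to three cassettes, and complement the knockout with the native promoter as your reference. Collect RNA before switching carbon source and at each of the next four hours. Assay the activator, alcohol oxidase, DAS and FLD1 relative to ACT1, expressing all values against the glucose-grown reference.

Next, pair several days of growth readings with Nash assays of supernatant formaldehyde. Select the fewest cassettes that give reference-like growth and clearance. Two may do in K. phaffii, whereas three may remain inadequate in C. boidinii. Those figures rest on little evidence, so let your measurements decide.

Finally, compare transcripts after two to three hours in 0, 0.01, 0.1 and 1% methanol. Cells that grow normally can still lack the usual target peak near 0.1%. If that regulation matters, retain the native promoter.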